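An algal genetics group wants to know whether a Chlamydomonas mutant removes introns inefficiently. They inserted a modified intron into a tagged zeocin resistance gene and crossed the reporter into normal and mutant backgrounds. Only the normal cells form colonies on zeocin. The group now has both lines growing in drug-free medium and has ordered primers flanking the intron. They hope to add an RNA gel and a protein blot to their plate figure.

**1. Do the colonies guarantee a visible spliced band in normal cells?**

No. Survival may require only a trickle of resistance protein. Both lines could show mainly unspliced RNA and almost no protein, making a real defect look trivial.

**2. What should the group do before making the figure?**

They should measure output in normal cells and keep the reporter if the signal is clear. Otherwise, they should make introns of graded strength, for example by varying branchpoint-to-acceptor distance without introducing a nearer acceptor. Yeast distances may not transfer, so each version needs testing in both backgrounds with every assay, using matched insertions. A weak version belongs on the plates. The gel and blot need an intermediate version that gives ample product in normal cells and visibly less in the mutant. Both lines may resist zeocin with that version.

**3. What if they cannot make new lines?**

They can use quantitative RT–PCR with an exon-junction primer, checking specificity on plasmids with and without the intron. With near-perfect amplification, abundance relative to another transcript from the same construct is 2^(reference Ct − spliced Ct).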